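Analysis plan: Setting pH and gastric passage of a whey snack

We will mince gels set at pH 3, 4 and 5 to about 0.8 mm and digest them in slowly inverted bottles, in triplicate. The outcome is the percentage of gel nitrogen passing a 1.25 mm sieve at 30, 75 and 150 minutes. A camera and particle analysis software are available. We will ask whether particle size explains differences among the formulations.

Our primary predictor will be the share of imaged area in objects larger than 1.25 mm in undisturbed digesta. Sizes from fresh or dispersed mince would overpredict passage wherever fragments adhere. We expect this at pH 3, where sticky clumps can persist through inversion, while similarly fine pH 5 mince should pass freely.

A dedicated bottle for each time will be poured gently into a tray and photographed straight away in its own liquid. Particles moving together when the tray is tilted will count as one object. Watershed splitting will be disabled, and diameter will be 2√(area/π).

The same material will then be dispersed and reimaged. We will infer probable clumping if the ratio of intact to dispersed area-weighted medians exceeds one beyond replicate scatter and sieve residues separate into undersized fragments. Free amino groups and pH will help distinguish late clump separation from further proteolysis.

Because this imaging comparison has not been validated, a pilot with nonsticky gel will establish the contribution of accidental overlap.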